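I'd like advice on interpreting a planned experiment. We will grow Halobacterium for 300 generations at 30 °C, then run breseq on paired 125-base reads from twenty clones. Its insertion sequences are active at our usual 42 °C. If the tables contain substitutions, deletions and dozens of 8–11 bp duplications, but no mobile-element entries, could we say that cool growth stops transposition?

That claim rests on an empty category, filled by a method that never sees the relevant objects whole. Such events can be detected in part and filed under another heading. For long repeated DNA, this probably happens because internal reads align to copies already in the reference.

What remains visible of a transposition is the duplicated landing site, and 8–11 bp is just the size Halobacterium elements produce. You might announce that movement had stopped while holding dozens of examples of it.

An entry like "(8 bp)1→2" can be all that breseq prints for a kilobase-scale insertion, so count yours provisionally as transpositions. Look for reads passing from the two flanks into opposite element ends. Then amplify representatives of each duplication length alongside the ancestor, allowing for products of several kilobases. Score each duplication and its junctions as one event, and report confirmed and inferred insertions separately.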